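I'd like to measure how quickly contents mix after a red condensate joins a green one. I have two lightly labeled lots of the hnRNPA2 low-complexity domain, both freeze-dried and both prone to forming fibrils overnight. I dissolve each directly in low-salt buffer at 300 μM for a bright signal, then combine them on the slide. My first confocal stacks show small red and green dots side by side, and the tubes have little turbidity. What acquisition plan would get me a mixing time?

Lower the protein concentration until droplets reliably fuse, before adjusting any acquisition settings. A sticky domain dissolved at high concentration can arrest as small droplets that merely adhere, leaving no merger to time. Such samples can look nearly clear while far above saturation, so adding protein may make matters worse.

First add one volume of the same buffer and observe for several minutes. Growing droplets or rising turbidity would point to arrest. Next, find the lowest concentration that gives droplets and prepare doublings from there, since bigger jumps could miss the fusion window. Equalize final pH to offset acid in the powder, and compare samples of equal age. Keep the concentration where droplets are well resolved and contacts most often merge.

This behavior is only thinly documented, for a TDP-43 construct, so verify it in both your lots. Establish the thioflavin T lag phase in parallel and stay within it. Then combine the colors, image one plane rapidly, and fit the decay of the color difference across each newly fused droplet.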